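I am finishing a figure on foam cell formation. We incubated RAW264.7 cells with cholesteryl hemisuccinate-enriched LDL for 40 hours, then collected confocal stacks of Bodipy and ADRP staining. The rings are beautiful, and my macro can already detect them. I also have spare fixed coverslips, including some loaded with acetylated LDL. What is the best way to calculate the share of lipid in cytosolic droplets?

The usual calculation treats every ADRP ring as a droplet, but with this load the rings can enclose endolysosomal lipid, so most of it could be misassigned. Add LAMP-2 to both stains on your spare coverslips and profile the ringed objects in single slices. Flanking LAMP-2 peaks mean an endolysosome, using a threshold that leaves acetylated LDL droplets negative. Divide only the volume with ADRP and no LAMP-2 ring by each cell's total Bodipy volume. Other labs report mixed results, so verify this in your cells.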